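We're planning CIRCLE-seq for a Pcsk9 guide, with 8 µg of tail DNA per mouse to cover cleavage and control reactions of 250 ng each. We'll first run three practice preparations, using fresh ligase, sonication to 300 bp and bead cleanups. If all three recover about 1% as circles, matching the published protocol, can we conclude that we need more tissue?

Your repeats and your benchmark would all share one preparation method. Agreement among them shows that a loss is reproducible, but can't show that it is necessary, because a wasteful step takes its toll every time.

The common step to question is sonication, which perhaps leaves ends that adapters join poorly. You would infer a need for 50 µg per mouse, and could be overestimating severalfold.

CIRCLE-seq recovery can vary widely with fragmentation method, so vary that before sampling again. Enzymatic fragmentation can reach about 7%, though this isn't well replicated. Give one practice preparation over to it: use 3.5–4 µg in EDTA-free buffer, with a digestion time chosen on spare tail DNA to give 300 bp. If it produces 250 ng of circles or more, your 8 µg should stretch to both reactions.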